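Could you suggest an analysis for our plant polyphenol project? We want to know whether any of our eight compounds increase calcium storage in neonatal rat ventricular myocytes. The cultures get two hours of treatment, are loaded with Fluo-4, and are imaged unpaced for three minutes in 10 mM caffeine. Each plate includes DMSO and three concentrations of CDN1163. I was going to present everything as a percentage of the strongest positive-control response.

Use DMSO as your reference: 100 × (peak − baseline) / mean same-plate DMSO rise. In HL-1 cells, CDN1163 can slow the fall more than tenfold, possibly through reduced Na⁺/Ca²⁺ exchange, which may inflate its peak and make cleaner compounds look weak. That may not carry over to rat myocytes, so check your three concentrations. In every well, polyphenols included, time the fall from the peak halfway to baseline. Taller peaks with DMSO-like timing support increased storage. Mark those taking over roughly twice as long as confounded, adjusting this unvalidated limit to your scatter.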